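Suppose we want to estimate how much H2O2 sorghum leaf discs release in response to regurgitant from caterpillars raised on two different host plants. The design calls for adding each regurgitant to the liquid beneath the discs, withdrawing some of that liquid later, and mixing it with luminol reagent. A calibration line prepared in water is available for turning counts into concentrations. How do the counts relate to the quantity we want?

The withdrawn liquid still contains regurgitant, which can therefore act on the light reaction itself. In the linear range, write L = B + qkH, where B is background, k is the slope in water, H is peroxide concentration, and q is the fraction of light remaining.

Elicitors raise H while inhibitors lower q, so L may never rise. Crude Mythimna loreyi secretions do this with rice and lower q even at 1:500. Dilution raises q at the expense of H, and heat is unlikely to restore it.

To find q, add 2 µM H2O2 to tissue-free samples at working strength and read after five minutes. Subtraction cancels B, and division cancels k:

q = (spiked sample − unspiked sample) / (spiked water − unspiked water).

Because the inhibitor appears small and some elicitors are large, dialyze at 3.5 kDa until q approaches one. Apply the retained fraction at 1:100, corrected for swelling, and compare increases from baseline with water controls at one, three and five hours.

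This measures responses to large elicitors only. Transfer to sorghum is uncertain, so verify q and elicitor activity for each diet.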